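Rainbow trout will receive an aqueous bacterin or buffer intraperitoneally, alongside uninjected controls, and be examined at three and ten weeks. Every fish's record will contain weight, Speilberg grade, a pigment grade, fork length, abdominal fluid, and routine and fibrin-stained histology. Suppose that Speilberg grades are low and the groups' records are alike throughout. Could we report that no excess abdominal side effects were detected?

This conclusion rests on negatives, which mislead when an effect registers only if something else accompanies it. Small RNA sequencing, for example, can miss infected plants, possibly because it also needs a vigorous host response to chop up the virus's RNA.

The Speilberg scale has such a condition. It mainly grades adhesions and admits pigment only at grades 5–6, yet trout can develop pigment without adhesions, even after plain bacterin. Used alone, it overstates safety.

Here, however, pigment, fluid and fibrin are recorded in every fish, whatever its adhesions. None needs another lesion in order to be counted, so the negatives can be read at face value. Report that no excess abdominal side effects were detected at either sampling, with affected/examined counts for each finding.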